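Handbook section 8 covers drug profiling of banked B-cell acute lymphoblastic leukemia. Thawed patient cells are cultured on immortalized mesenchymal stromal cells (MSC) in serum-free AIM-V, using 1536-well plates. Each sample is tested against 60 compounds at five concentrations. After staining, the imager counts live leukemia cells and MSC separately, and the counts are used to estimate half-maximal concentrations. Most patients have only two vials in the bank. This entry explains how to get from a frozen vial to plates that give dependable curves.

Most people would first suspend the thawed cells in fresh AIM-V and dispense them onto the stroma. This can detach a healthy monolayer within a day, producing holes and then mixed clumps that software cannot segment. Counts and potency estimates become unreliable. Use MSC-conditioned medium for every sample, because even two vials from one patient can behave differently.

1. Six days before thawing, seed separate dishes of MSC in growth medium. These will supply the conditioned medium.
2. Three days before thawing, at about 70% confluence, rinse them with PBS and switch to AIM-V. The rinse removes leftover serum.
3. One day before thawing, seed 900 washed MSC per assay well in 4 µL of fresh AIM-V, so that no exchange is needed later.
4. On thawing day, collect the medium from the dishes and centrifuge it to remove loose MSC. Immediately suspend the leukemia cells in the undiluted supernatant at 2.5 million per mL. This is the step that protects the layer, although the mechanism is unknown.
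5. Gently add 2 µL per well, leaving the existing medium in place. This delivers 5,000 cells and makes the well one third conditioned medium.
6. After 24 hours, inspect for holes and clumps, then add drugs in minimal volume. Image 72 hours later.
7. Inspect again, and check vehicle cocultures for low MSC counts and scattered replicates. Stroma-only wells stay intact, so they cannot reveal this fault. Repeat any screen with strong detachment, since some failures will still occur.

The evidence for the benefit is limited and comes from one MSC line. When setting up, run several samples in both fresh and conditioned medium. Wherever both layers hold, final viability and half-maximal concentrations should agree about as well as independent repeats. A slight dip in viability on day one need not mean poorer survival by day four.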